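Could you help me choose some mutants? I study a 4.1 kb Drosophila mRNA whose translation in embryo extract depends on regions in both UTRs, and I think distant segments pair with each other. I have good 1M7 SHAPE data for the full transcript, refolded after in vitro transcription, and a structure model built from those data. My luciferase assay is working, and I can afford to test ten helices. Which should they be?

Fold the transcript again without SHAPE, and give that fold its own share of your tests. Your reactivities describe the dominant refolded state. A pairing that needs extract proteins or forms briefly may be penalized out of your model, and extra sampling or small parameter changes may not restore it.

Run both folds at full length with no distance limit, and sample suboptimal structures. Sort the long-range helices into shared, SHAPE-only and thermodynamics-only classes. Take four, three and three respectively, ranking by pairing probability within each class, since averaging buries helices unique to one fold. Keep thermodynamics-only candidates even if a strand is reactive or sits in a local hairpin.

For each helix, mutate each strand separately, then combine the changes to restore pairing. Express luciferase activity as a fraction of wild type. A double mutant clearly above both singles and their product supports the pairing.

The split is untested and the false-positive rate is unknown, so track which classes give rescue. Real contacts may also be absent from both folds.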